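An antigen fused to a short self-assembling peptide can look predominantly monomeric by both dynamic light scattering and size exclusion with multi-angle light scattering, yet induce substantially higher antibody titers and stronger neutralization than unfused antigen. Requiring detectable particles before animal testing can therefore discard a good candidate.

Such a fusion can differ in ways that sizing misses, dissociating slightly more slowly from immobilized receptor and persisting longer in lymph nodes. Its lymph node signal can trail that of unfused antigen at one day but exceed it at three, so an early reading alone can mislead. Neither measurement is an established way to rank candidates.

One possible cause is weak, reversible assembly, which might be favored in tissue. A small fraction of stable aggregates could also account for these effects, so the monomer itself may not be the active material. Interaction with antigen-presenting cells is a further, untested explanation.

Keep apparently monomeric fusions and let immunization decide. Record size, but set no minimum, and test the affinity-purified preparation without narrowing it to the monomer peak. This approach has not been compared with other selection rules, and it costs extra animals.

For each such candidate whose benefit is unknown, proceed as follows.

1. Immunize about six mice per group with fusion or unfused antigen, matching domain boundaries, tags, purification, endotoxin level, dose and adjuvant.
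2. Compare titers and neutralization after priming and boosting. This detects a benefit, but not its cause.
3. If the fusion clearly wins, confirm with a second batch, and retest whenever purification changes.
4. If both groups fail, saturate or scatter widely, adjust and repeat. Otherwise, drop the fusion if the data exclude a useful gain.

The effect is established in mice for a β-annulus peptide fused to one viral receptor-binding domain. The immune advantage holds with both adjuvanted protein and DNA delivery, although the monomeric appearance refers only to purified protein. Do not assume the same gain with other peptides, antigens, adjuvants or species.

Assembly remains a proper requirement when the product must be a defined particle or the target epitope spans subunits of a stable oligomer. Likewise, reject a ferritin or lumazine synthase batch that runs as a monomer under native conditions, because these cages normally assemble stably. Otherwise, keep a pure, soluble, correctly folded short-peptide fusion in the immunization study even when you cannot detect assembly.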